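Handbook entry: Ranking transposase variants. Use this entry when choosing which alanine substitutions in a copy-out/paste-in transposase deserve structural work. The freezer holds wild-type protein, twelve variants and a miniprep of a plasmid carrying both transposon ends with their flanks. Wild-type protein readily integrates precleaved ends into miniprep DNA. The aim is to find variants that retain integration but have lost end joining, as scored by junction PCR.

1. Cut the donor once in its backbone before adding protein. Supercoiling can favor integration yet suppress joining, making competent variants look defective. Cutting afterward cannot recover junctions that never formed.
2. Test wild type on equal amounts of cut and uncut donor, because evidence for this preference comes from only one enzyme.
3. Confirm wild-type junctions by sequencing, since other products also amplify.
4. Score variants on linear donor, unless that comparison favors uncut. A missing band means something only where wild type works.
5. Keep integration targets supercoiled, because each step has its own requirements.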